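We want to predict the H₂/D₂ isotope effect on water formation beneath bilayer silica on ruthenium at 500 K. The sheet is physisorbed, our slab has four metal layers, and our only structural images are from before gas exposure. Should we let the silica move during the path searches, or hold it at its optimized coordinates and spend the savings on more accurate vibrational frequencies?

Either choice decides how a loosely attached layer behaves at a time when nobody has observed it. A free layer can shift to accommodate each intermediate, which a real sheet anchored elsewhere may not do. A frozen one can neither shift nor lift, and probably exaggerates repulsion. The barriers inherit whichever assumption you make.

For your silica, lateral freedom alone can change the OH + H barrier by about 0.7 eV, apparently because it determines whether the transition state sits under a ring center. You could therefore assign control to the wrong step and calculate that step's isotope effect very precisely.

Let the silica move, and do so in two separate series from the same optimized structure. Free all film coordinates in one. In the other, fix every film atom's x and y while z relaxes. Run nudged elastic bands in each, including hydrogen entry and water escape through both silica layers. Then solve the kinetic model for both isotopes within each series, without mixing energies. If the isotope effects agree, your prediction survives the unknown registry. If they differ, report the range.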